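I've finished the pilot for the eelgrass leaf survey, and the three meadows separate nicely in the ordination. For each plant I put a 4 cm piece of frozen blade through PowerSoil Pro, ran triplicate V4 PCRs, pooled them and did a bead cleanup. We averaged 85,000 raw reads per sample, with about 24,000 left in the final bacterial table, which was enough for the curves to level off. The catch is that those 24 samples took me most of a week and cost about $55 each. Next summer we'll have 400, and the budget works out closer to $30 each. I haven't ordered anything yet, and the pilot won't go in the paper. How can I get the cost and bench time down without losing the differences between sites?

I'd move to 96-well plates, run one PCR per sample, and stop paying to sequence eelgrass. You're losing about 70% of your reads, and with whole blades the likeliest cause is chloroplast and mitochondrial DNA. Check the pilot's read counts at each step. If the drop comes at filtering or merging instead of organelle removal, fix the trimming first.

1. Sample the surface. Swab a fixed area on both sides of a fresh, same-aged leaf after a sterile seawater rinse, then freeze the swab. This collects much less host DNA but misses bacteria inside the leaf.

2. If you need whole tissue, try plastid and mitochondrial PNA clamps at about 0.5 to 1 µM each, with a 10 second step at 78 °C before annealing. Check their match to your pilot's organelle sequences, since diatom plastids may escape blocking.

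3. Extract in plates. A magnetic bead kit such as MagAttract PowerSoil Pro or ZymoBIOMICS MagBead takes about a day per plate. Allow five plates, each with blanks and a mock community, and randomize meadows across them.

4. Run a single 25 µL PCR with indexed primers. Triplicates make little difference to community comparisons.

5. Quantify with a plate fluorescence assay, pool equal amounts, and bead clean once per plate.

6. Sequence everything together, aiming for 15,000 to 20,000 bacterial reads each. Subsample the pilot to 5,000 and 10,000 to see how much margin you have before the meadows blur.

That should put $30 within reach, but get a core facility quote too, especially if you lack a plate bead beater.

Before ordering in bulk, compare swabs with blade pieces on about four plants per meadow, and test single PCRs with and without clamps on leftover pilot DNA. Since the pilot won't be published, you can adopt whichever is cheapest and still separates the sites. If neither improves bacterial yield, keep the blades and current depth, and take the savings from plates and single PCRs.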